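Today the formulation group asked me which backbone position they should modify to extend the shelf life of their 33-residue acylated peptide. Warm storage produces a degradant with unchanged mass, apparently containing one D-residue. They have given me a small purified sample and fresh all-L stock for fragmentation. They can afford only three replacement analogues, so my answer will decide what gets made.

My habit would be to select 3+, trusting less mobile protons to retain stereochemical detail, and check for full coverage. The flaw is that coverage says nothing about sensitivity to inversion. I could consume the degradant and have no basis for choosing analogues.

For a peptide like this, 4+ is the better start. Since the evidence is limited, I will check it against a known central epimer if I can get one. I need about twenty HCD spectra each of degradant and stock, beginning at 20% normalised collision energy. After matching b and y ions within 10 ppm, with charges kept apart, I will divide each by their summed intensity. Then I will subtract stock from degradant and t-test the doubly charged y ions.

If y16 gained most, for example, cleavage would follow residue 17, making 16 and 17 my candidates within a three-residue window. I would confirm with a synthetic epimer before anyone orders analogues. If nothing rises, I cannot recommend a position, because inversions towards either end may be invisible.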